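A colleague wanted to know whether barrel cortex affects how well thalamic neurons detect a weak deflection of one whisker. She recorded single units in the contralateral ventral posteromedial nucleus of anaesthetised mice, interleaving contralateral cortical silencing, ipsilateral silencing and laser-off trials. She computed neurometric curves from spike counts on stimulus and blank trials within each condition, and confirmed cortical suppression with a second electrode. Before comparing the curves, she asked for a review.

The reviewer first considered whether the ipsilateral hemisphere was a fair control. It can fail when an animal reports its own decision, because silencing one side may tilt answers toward "no" for contralateral stimuli and toward "yes" for ipsilateral ones. Evidence for this varies among laboratories, so anyone collecting such reports should add bilateral silencing and check whether the shifts cancel.

These mice, however, were anaesthetised and made no choices. Detection here meant how well spike counts separated deflections from blanks, under a rule set by the analyst. There was no report to bias, and any change in spontaneous firing was already represented in each condition's own blank trials.

The review therefore approved the design as it stood. She should estimate each unit's threshold at the same discriminability level in all conditions, subtract the laser-off value, and use the ipsilateral trials to check for effects not specific to the targeted cortex. Confidence intervals should account for units being grouped within mice. Her question did not call for a bilateral condition.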